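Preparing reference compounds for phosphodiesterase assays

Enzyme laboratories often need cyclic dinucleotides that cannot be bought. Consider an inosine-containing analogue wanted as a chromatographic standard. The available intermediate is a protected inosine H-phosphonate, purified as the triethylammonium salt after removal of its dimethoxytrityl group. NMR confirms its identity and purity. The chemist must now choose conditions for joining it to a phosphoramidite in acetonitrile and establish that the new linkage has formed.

The first requirement is that the H-phosphonate dissolve. Triethylammonium salts of this kind may be only sparingly soluble in acetonitrile, and coupling can then remain poor despite additional pyridinium trifluoroacetate or a change to ethylthiotetrazole. The acid and pyridine sequence normally used for detritylation should therefore be retained, provided the other protecting groups tolerate it. Its benefit is attributed to formation of the H-phosphonic acid, although the species present after pyridine addition is uncertain.

For each millimole of salt, use 12 mL of dichloromethane to dissolve it, then add 10 mmol of water and 12 mL of 6% dichloroacetic acid in dichloromethane. After 10 minutes of stirring, add about 18 mmol of pyridine, twice the amount of acid. Remove the solvent and co-evaporate three times with anhydrous acetonitrile. The residue is used crude, because its pyridinium dichloroacetate probably activates the amidite. Washing or chromatography could remove this salt or regenerate the triethylammonium form.

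Redissolve the residue at about 0.4 M in anhydrous acetonitrile. Only once it has dissolved, add 1.3 equivalents of phosphoramidite in acetonitrile, diluting the H-phosphonate to about 0.1 M. Stir at room temperature for 10 minutes without further activator. Successful coupling gives a phosphite triester resonance near 140 ppm in the phosphorus spectrum, while the H-phosphonate persists near 0–6 ppm. An incomplete reaction containing solid calls for attention to solubility first. Oxidize for 30 minutes with 3 equivalents of tert-butyl hydroperoxide, and proceed to the customary quench, detritylation and cyclization.

Support for this practice is limited and qualitative, so the cost of omitting it is unknown. Pyridine and dichloromethane are unproven as co-solvent substitutes. Where a salt is freely soluble at 0.1 M in dry acetonitrile, an ordinary activator may suffice, and running both routes on a small scale will settle the choice.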